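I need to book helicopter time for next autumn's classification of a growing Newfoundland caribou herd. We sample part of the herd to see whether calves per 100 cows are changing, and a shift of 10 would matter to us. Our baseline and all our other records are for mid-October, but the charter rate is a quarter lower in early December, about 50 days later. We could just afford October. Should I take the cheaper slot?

Book mid-October and look for savings elsewhere. While Newfoundland caribou numbers are rising, surveys flown a month later record roughly 10 more calves per 100 cows on average. Over 50 days that comes to about 17, well above the shift you care about. Whatever lies behind the pattern, a December figure could suggest an improvement or conceal a poor year, so you could not treat it as a cautious minimum.

To use December, you would need records with a good spread of dates. You would regress growth-period ratios on day of year, allowing for herd and a linear year trend, and multiply both 95% limits of the slope by 50. Only a change outside that range, widened for sampling error, would count. Your records all come from mid-October, so they cannot supply a useful slope, and the discount would buy a number you could hardly interpret.

Ask the operator about sharing positioning flights, caching fuel or signing for several years at a lower rate. Then reserve your usual October week, with a couple of spare days for weather.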